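An HIV researcher might reasonably assume that waiting a week gives a cleaner count of integrated reporter virus, since unintegrated DNA fades away. But dividing T cells that express viral genes are probably outgrown meanwhile. Untreated cultures lose copies, which can mask the benefit of a drug that leaves its copies silent.

Gene editors can be caught out by waiting, too. After delivery with polyethylenimine, a harmless edit can become rarer, probably because the cells that received it also received the most toxic reagent. Both cultures are reshaped by unequal growth.

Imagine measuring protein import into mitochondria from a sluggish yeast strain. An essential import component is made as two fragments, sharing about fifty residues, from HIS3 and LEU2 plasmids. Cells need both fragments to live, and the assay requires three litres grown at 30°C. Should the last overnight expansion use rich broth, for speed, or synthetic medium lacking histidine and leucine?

That expansion is another interval in which struggling cells compete with any that find relief, and the relieved ones multiply faster. Here relief is a restored gene, probably formed by recombination between the shared stretches. As its owners spread, import will look less impaired than it is. Unlike the faster T cells, they need not be common at the start.

Choose the synthetic medium, and use it for all earlier plates and starters too. Staying alive requires only a working protein, which one repaired plasmid can supply. Full-length protein can appear after a single rich overnight, whereas continuous double selection can keep it undetectable. Strains may differ, and recombinants might retain both markers, so immunoblot each preparation and discard those with intact protein.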